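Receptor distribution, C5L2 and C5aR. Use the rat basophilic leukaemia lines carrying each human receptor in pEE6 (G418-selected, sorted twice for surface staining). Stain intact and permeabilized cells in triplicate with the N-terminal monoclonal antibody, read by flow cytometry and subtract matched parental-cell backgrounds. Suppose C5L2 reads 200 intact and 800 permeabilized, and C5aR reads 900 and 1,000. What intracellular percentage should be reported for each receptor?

Intact cells expose only surface receptor to the antibody, whereas permeabilized cells expose both surface and internal receptor. The intracellular fraction is therefore the difference between the readings divided by the permeabilized reading, provided that fluorescence is on a linear scale, antibody is saturating and a receptor gives a similar signal in both preparations.

That last condition deserves attention because fixation and detergent can alter an N-terminal epitope or extract receptor. If permeabilization lost, for illustration, 10% of the signal, the true intracellular fractions would be about 78% for C5L2 and 19% for C5aR. The small C5aR pool is thus sensitive to modest errors. Erasing the contrast, however, would require losing about 70% of the C5aR signal while sparing C5L2, and nothing here suggests such selective loss.

Permeabilization also increases nonspecific staining, and these granular cells carry Fc receptors. Parental cells treated in the same way share both properties, so the matched subtraction should leave a residual far smaller than the 600-unit C5L2 difference.

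Sorting for surface staining could favour cells with high expression or unusually efficient surface delivery. This limits extrapolation to native leukocytes, but it does not invalidate a measurement of these lines, and it is an unlikely explanation for the contrast when both were selected alike.

The values to report are about 75% intracellular for C5L2, from (800 − 200)/800, and about 10% for C5aR, from (1,000 − 900)/1,000. They describe antibody-detectable receptor at steady state in these transfectants, with the C5aR figure less precise because it is a small difference between large readings. C5L2 is predominantly intracellular, and C5aR is predominantly at the surface.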